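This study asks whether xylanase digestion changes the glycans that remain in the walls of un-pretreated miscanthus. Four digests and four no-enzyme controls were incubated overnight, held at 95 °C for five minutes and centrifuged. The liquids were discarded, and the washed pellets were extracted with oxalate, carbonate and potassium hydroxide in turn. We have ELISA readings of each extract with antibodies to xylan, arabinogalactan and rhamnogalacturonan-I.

**Suitability of the samples.** A heat stop is a concern when the liquid from un-pretreated biomass is profiled, because much of its arabinogalactan and rhamnogalacturonan-I signal can disappear, probably with precipitating protein. That work calls for chilling, clarifying and freezing. All our readings come from washed residue, and brief heating has little effect on the profiles of untreated solids. We will therefore analyze the data as collected, with no adjustment or repeat digestion.

**Calculations.** We will subtract the plate blank, average technical wells, and treat each incubation tube as one replicate. For every extract and antibody, we will calculate the mean for digested residue minus the mean for control residue, with a confidence interval. Comparisons will be made within each extractant, since the three solvents recover different parts of the wall.

**Reporting.** Xylan binding in the potassium hydroxide extract is the primary outcome, and the other antibodies are exploratory. A heatmap will display the group means. Conclusions will be stated as changes in the epitopes extractable from the residue.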